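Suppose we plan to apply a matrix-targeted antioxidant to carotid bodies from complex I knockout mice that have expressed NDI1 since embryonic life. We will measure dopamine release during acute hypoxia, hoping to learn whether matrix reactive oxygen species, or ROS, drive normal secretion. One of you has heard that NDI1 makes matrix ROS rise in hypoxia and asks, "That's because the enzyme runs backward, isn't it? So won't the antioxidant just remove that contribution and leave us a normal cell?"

You have the effect right. When oxygen drops, an ordinary glomus cell raises its ROS signal in the intermembrane space and lowers it in the matrix. Take away complex I and the matrix signal still drops. Put in NDI1, with or without complex I, and both signals climb. So our rescued organ senses oxygen while its matrix does the opposite of normal.

I would be slower to accept your reason. Reduced ubiquinone may build up in hypoxia and slow the enzyme or push it backward, and NDI1, facing the matrix, would then release ROS on that side. That is a reasonable hypothesis, but we would see the same rise if NDI1 prompted other enzymes to make the ROS.

Now think about your antioxidant. If it cuts dopamine release, it might be removing a matrix rise that normal cells never have. It might also be acting outside the matrix. Dopamine alone cannot separate those readings, or tell you that the cell has become normal.

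So prepare four groups: wild type and knockout, each with and without NDI1. Target roGFP to the matrix, in tissue carrying no other GFP. Follow the ratio of fluorescence excited at 400 and 484 nanometers, which goes up with oxidation, through baseline, hypoxia and recovery. Do this with vehicle and with antioxidant, and close each recording with 0.1 millimolar hydrogen peroxide to show that the probe works. Compare each direction of change with plain wild type. Wherever it differs, record the intermembrane space too, and see whether the drug blunts that signal. Then measure dopamine under the same conditions.

An effect confined to the NDI1 groups gets reported as a property of tissue with altered matrix signaling. For our question about normal secretion, we will use the antioxidant's effect in wild-type organs without NDI1.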